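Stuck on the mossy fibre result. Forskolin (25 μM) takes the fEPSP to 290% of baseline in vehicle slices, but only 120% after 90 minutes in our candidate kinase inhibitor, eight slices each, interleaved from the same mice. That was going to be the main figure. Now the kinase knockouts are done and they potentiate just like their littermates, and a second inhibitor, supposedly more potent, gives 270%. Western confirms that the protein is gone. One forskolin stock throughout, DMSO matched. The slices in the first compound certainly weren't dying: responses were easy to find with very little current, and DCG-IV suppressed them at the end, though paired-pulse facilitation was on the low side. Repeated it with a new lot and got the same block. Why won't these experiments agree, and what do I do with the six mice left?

My best bet is that the first compound raises release by itself, leaving forskolin little room to act. Low stimulus currents and weak paired-pulse facilitation both fit occlusion, which normalising after preincubation would hide. The knockout and second inhibitor suggest an off-target action, perhaps phosphodiesterase inhibition or adenosine A1 antagonism.

First compare your existing baseline paired-pulse ratios and fEPSP to fibre volley ratios between groups. Then use the mice like this:

1. With two, record a 20-minute baseline, wash in compound or vehicle for 90 minutes at fixed stimulus strength, then add forskolin and finally DCG-IV. A growing response with falling facilitation, ending near the vehicle forskolin plateau, supports occlusion.
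2. Repeat in two knockouts, if available. An effect without the kinase establishes an off-target action, even if the knockouts have compensated.
3. Keep two for replication. In spare slices, check whether 200 nM DPCPX mimics and occludes the rise, which would implicate A1 receptors.

If the baseline stays flat and forskolin still fails, suspect inhibition of PKA or another kinase, and send the compound for profiling, which costs no mice.

I would drop this as the main figure. Your best evidence currently says that the kinase is not required for forskolin potentiation.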